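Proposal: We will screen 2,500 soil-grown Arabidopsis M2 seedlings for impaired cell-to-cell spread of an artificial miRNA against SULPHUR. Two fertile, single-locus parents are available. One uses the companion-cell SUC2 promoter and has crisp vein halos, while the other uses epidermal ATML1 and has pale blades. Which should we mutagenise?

Review: Count the ways each signal can arise, because a spare supply softens the effect of losing the main one. Malaria parasites partly evade a block in lipid synthesis by taking a substitute from plasma.

SUC2 halos have such a supply in the phloem, reached mostly through primary plasmodesmata. It probably keeps them visible in some real movement mutants, which you would pass over.

Choose ATML1, whose RNA must cross secondary plasmodesmata to bleach mesophyll, although evidence for its advantage is still limited. Collect partially regreened plants, ideally with undiminished epidermal silencing. Some movement mutants also accumulate less miRNA, so before discarding those plants, test whether their mesophyll/epidermis miRNA ratio is below the parent's.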